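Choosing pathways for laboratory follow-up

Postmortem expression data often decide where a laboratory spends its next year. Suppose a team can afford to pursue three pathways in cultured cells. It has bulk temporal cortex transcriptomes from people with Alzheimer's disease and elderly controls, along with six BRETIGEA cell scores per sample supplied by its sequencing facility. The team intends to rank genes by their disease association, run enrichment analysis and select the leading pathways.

The shortlist inherits whatever covariates produced the ranking, so settle those first. Default to five scores, omitting oligodendrocyte progenitors (OPCs), whose markers agree too weakly to give a dependable estimate. Verify this using median pairwise correlations among each type's top 100 markers, expecting roughly 0.1 for OPCs and at least about 0.4 otherwise. Also correlate estimates across 100 random marker selections (50 from 500, or 25 from 250 for OPCs). Exclude types failing both tests, then rank genes. How far an OPC term shifts pathways is unknown, but running both versions will show it.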